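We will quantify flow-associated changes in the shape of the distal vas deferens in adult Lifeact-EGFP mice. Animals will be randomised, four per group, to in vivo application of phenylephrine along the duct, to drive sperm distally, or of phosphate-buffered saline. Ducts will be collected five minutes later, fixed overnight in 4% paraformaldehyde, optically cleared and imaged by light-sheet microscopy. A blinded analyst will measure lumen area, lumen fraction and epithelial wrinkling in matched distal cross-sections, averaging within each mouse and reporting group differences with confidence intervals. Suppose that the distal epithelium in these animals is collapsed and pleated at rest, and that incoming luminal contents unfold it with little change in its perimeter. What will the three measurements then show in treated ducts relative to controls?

A pleated lining can enclose much more space without stretching, because opening its folds makes the same perimeter rounder. Incoming contents should therefore enlarge the lumen while smoothing its outline. The lumen starts as a small part of the section, so it will grow proportionally more than the whole duct.

We considered whether phenylephrine could produce this appearance by acting directly on the distal segment. However, α1 stimulation contracts smooth muscle, and circular contraction would narrow the lumen and deepen the folds. Longitudinal shortening could thicken the duct, but would not be expected to round out a collapsed lumen without contents entering it. Direct action is thus more likely to limit the opening than to mimic it, and does not change our reading.

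Relative to saline controls, treated ducts should show a larger lumen area, a higher lumen fraction and less epithelial wrinkling. With four mice per group the intervals may be wide, but that combination will be read as unfolding of the distal epithelium by incoming contents.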